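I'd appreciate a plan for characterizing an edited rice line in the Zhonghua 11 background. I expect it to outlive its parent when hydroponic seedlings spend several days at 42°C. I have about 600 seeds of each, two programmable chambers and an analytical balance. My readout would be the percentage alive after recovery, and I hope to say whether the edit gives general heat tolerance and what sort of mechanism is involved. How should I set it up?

The usual first move is to heat both lines at the chamber's standard humidity and compare survival. That identifies the winner in that condition, but it can make water conservation look like general heat tolerance. At 65% relative humidity, going from 28°C to 42°C more than doubles the vapor pressure deficit, and shoots dehydrate although their roots are submerged. Zhonghua 11 survives better in saturated air, where the water-conserving mutant hst1 loses part of its advantage. Build your experiment around two humidities.

1. Raise both lines to ten days old. Put both in each replicate tub, with 4.5 liters of solution, and reserve extra seedlings for leaf sampling.
2. Set both chambers to 42°C, one at 65% humidity and the other at 100%. Swap the assignments when you repeat the run.
3. Heat separate tubs for three and four days, replenishing the solution daily. Log leaf and solution temperatures, so you can tell drying from differences in heating.
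4. Take leaves at 0, 12, 24 and 36 hours. Keep the late samples, because the lines may need a day to diverge.
5. Weigh each sample immediately, again after an overnight soak and blotting, and again after oven drying. Relative water content is 100 × (fresh weight − dry weight)/(turgid weight − dry weight).
6. Score survival after ten days of recovery, and calculate the gap between the lines at each humidity.
7. If both lines are near full survival in saturated air, repeat with longer heating. Any gentler treatment can close a gap that way, so it would not demonstrate water retention.

If the edited line holds more leaf water at 65% and its lead shrinks at saturation without a ceiling, report that water conservation contributes. If it keeps a lead in saturated air at comparable leaf water and temperature, investigate additional protection, starting with how quickly it induces heat shock proteins.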